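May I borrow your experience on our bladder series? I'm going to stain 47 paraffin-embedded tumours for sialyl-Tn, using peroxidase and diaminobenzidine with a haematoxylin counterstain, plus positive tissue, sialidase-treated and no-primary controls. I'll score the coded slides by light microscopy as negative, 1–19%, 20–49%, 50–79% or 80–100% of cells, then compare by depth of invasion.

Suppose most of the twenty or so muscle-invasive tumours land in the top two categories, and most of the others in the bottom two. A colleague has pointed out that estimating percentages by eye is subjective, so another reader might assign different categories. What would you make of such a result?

The brown deposit marks peroxidase activity, ideally only where antibody has bound sialyl-Tn, and the score records a reader's impression of how many tumour cells carry it. If sialyl-Tn were unrelated to invasion, the invasive and non-invasive tumours should spread similarly across the categories, unless something else added colour or shifted the scores in one group.

Reader variation is real, and a tumour near 50% could easily fall on either side of that boundary. However, disagreements usually involve neighbouring categories, whereas the supposed result sets mostly 50–100% staining against mostly less than 20%, with a whole category between them. Erasing that would require many tumours to be misjudged by thirty percentage points or more, in a direction that follows stage. Random disagreement tends to blur a difference. Coding cannot fully hide stage, since muscle invasion may be visible on the section, but expectation is much more likely to nudge borderline calls than to turn sparse staining into majority staining.

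Other sources of brown also deserve a thought, because invasive tumours often contain more necrosis, blood and inflammatory cells, which can contribute endogenous peroxidase or pigment. These would appear on the no-primary sections, while antibody binding unrelated to sialic acid would persist after sialidase. With those controls clean and scoring confined to viable tumour cells, such background could hardly account for half or more of the cells appearing positive.

The result should be taken as good evidence that sialyl-Tn is expressed in a larger fraction of cells in the muscle-invasive tumours of this series. A second reader would probably move some individual cases by one category and leave the overall pattern intact. The finding is an association with depth of invasion, and does not by itself show that sialyl-Tn drives invasion or predicts outcome independently of stage and grade.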